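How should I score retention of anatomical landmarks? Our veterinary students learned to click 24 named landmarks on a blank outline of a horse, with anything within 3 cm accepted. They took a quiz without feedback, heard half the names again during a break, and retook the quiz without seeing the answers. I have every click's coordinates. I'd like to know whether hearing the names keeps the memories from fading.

Best answer: The usual score is distance from the true landmark, adjusted for baseline, but it can miss sideways movement almost entirely. Your tolerance let students keep slightly wrong spots, which the names presumably reactivate.

Measure between each landmark's two clicks: drift = sqrt((x2 − x1)² + (y2 − y1)²). Drop baseline guesses and match items on baseline error. If drift, pooled across conditions, averages below final error for most students, test their uncued minus cued drift against zero. Otherwise, keep error. Report and compare both, since stable answers can be wrong and drift's added sensitivity is unproven.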